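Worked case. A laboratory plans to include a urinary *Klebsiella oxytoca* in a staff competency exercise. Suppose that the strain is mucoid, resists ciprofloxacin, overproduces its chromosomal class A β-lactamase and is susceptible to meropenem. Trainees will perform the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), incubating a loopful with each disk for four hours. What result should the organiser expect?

The tempting prediction carries a property measured in dilute culture over to a concentrated one. Reactions too slow to matter among few cells can dominate among many. Moreover, if those cells are vulnerable to the test mixture, an added inhibitor may halt the reaction without ever binding the enzyme or its cofactor.

Here a plentiful serine enzyme meets meropenem at some 500 times the density used for an MIC. A negative mCIM remains the conventional expectation, but the disk might be depleted. If EDTA with meropenem then suppressed the bacteria, the zone could widen by the required 5 mm, and trainees would report a metallo-β-lactamase (MBL). *Citrobacter sedlakii* can give this pattern with only its chromosomal class A enzyme SED-1, possibly by that route. Whether this *Klebsiella* does so must be tested.

The organiser should run the strain before writing the answer key. If both tests are positive, confirm the carbapenem MICs, obtain carbapenemase PCR, and set up the mCIM with imipenem and imipenem-relebactam disks, including serine and MBL controls. A zone regained with relebactam supports a serine enzyme. Low MICs, negative PCR and ceftazidime-avibactam susceptibility cannot alone overturn the eCIM, because certain MBL producers share them. Withhold the strain from the exercise until inhibitor testing or sequencing has established its class.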